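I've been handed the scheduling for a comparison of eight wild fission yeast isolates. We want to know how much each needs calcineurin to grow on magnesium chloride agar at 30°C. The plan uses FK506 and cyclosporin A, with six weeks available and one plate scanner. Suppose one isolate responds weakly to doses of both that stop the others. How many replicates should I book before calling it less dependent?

Before counting plates, I notice that every replicate of either treatment passes through the same unverified step. Repetition shrinks scatter, but preserves any error common to all the measurements. It's like assigning bacteria to genera from a faulty sequence alignment: resampling and changing the tree method can keep returning the wrong name.

My equivalent of the alignment is the assumption that enough drug acts inside the odd isolate. If it doesn't, more plates will give me a very precise underestimate of dependence.

These two inhibitors, despite their different binding proteins, can both understate dependence in tolerant Cryptococcus gattii. I can only suspect that in fission yeast, so the schedule must include the check. I'll book three replicates and use the remaining weeks to obtain two independent catalytic-subunit deletions in the odd isolate and in a sensitive one. I'll spot fivefold dilutions beside the treated parents, with and without salt. If inhibition is incomplete, deletion should prove more damaging. I'll reserve the last week for triplicate shaken cultures, since any edge the mutant keeps on agar might disappear in liquid.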